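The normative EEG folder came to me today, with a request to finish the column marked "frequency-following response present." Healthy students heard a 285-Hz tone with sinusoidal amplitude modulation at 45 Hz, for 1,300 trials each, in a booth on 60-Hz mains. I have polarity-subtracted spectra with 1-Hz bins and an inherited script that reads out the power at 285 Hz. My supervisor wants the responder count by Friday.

That script could undercount. The sound also contains 285 ± 45 Hz, and a normal listener's phase locking may show at one of those sidebands while the carrier stays buried in noise. I must discard 240 Hz because it is a mains harmonic, which leaves 285 and 330 Hz.

For every student, I will compare each target's power with the average of 20 surrounding bins free of hum and other responses. Splitting 0.05 between two tests makes the required ratio 4.05. Exceeding it at either frequency earns a "present," with the frequency noted alongside.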